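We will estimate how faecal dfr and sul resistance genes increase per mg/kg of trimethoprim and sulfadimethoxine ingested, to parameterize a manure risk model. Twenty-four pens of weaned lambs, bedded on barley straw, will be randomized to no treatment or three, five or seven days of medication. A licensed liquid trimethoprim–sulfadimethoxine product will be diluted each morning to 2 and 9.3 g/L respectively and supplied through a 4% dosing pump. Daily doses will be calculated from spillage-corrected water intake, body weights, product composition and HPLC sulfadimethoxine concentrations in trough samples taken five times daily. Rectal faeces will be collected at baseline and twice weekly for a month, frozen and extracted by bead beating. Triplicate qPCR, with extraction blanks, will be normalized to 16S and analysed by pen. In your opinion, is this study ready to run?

Because the result is a slope per milligram ingested, I want to trace both drugs from bottle to lamb. A 4% pump gives nominal trough concentrations of 80 mg/L trimethoprim and about 370 mg/L sulfadimethoxine. Taste might depress drinking, but measured, spillage-corrected intake captures that. Sulfadimethoxine lost to pipework or light should likewise register in the frequent trough assays.

The morning dilution is less reassuring. Trimethoprim is a weak base whose uncharged form dissolves in water to roughly 0.4 g/L, so the stock is about five times above that level. Liquid combinations generally rely on cosolvents to hold trimethoprim and alkalinity to dissolve the sulfonamide. Adding water dilutes the cosolvent while probably leaving the pH too high to ionize trimethoprim. It could therefore crystallize and settle in the stock tank while sulfadimethoxine stays dissolved. The trough concentration is low enough to be soluble, but that does not help if the drug never leaves the tank. Licensing does not by itself establish stability at this intermediate dilution.

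Trimethoprim intake is inferred from sulfadimethoxine and the product ratio, so this separation would go unnoticed. Lambs could receive much less than calculated, or occasional surges of sediment, while the HPLC results looked satisfactory. The model could then understate dfr selection per milligram of trimethoprim.

Elsewhere, straw could retain excreted drug and resistant bacteria, but that is ordinary husbandry, and pens are the unit of analysis. Freezing and bead beating suit short qPCR targets. Normalizing to 16S gives relative abundance, which is usable provided the model treats it that way.

I would hold the start for two changes. First, pilot the stock in the farm's water over 24 hours, using a weaker stock with a higher pump rate, or direct dilution, if trimethoprim precipitates. Second, assay trimethoprim alongside sulfadimethoxine in the trough samples and calculate each dose separately. I am quite confident the precipitation risk is real, although its size depends on the formulation.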